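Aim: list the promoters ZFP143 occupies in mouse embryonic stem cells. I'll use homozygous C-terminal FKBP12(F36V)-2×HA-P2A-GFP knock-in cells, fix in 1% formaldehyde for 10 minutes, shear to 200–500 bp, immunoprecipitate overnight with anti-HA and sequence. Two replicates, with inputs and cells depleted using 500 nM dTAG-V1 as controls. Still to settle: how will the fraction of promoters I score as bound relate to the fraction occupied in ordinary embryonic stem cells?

Your list describes tagged ZFP143, so the first question is whether that behaves like the native protein. A degron fusion can lower abundance or disturb binding, and P2A leaves a short extra tail. However, you retain the endogenous promoter, the tag lies away from the central zinc fingers, and there is no untagged protein to compete. Binding would have to weaken substantially to erase strong motif-containing sites, so any loss should mainly affect marginal ones. A ZFP143 blot against parental cells would reveal a large drop in abundance.

Active promoters can also appear in ChIP nonspecifically, which could inflate your count if you relied on input alone. Your depleted cells address this well: provided depletion is near complete, real peaks should collapse while background persists. Fixation could miss fleeting contacts, but ten minutes in formaldehyde should capture a sequence-specific factor with seven zinc fingers adequately.

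I would expect your fraction to approximate the fraction occupied in ordinary embryonic stem cells, probably with a modest undercount of weak sites. Score promoters that are enriched in both replicates and lose signal with dTAG-V1, and state your promoter window and threshold. The result describes detectable binding across the population, without implying that every listed promoter is occupied in every cell.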